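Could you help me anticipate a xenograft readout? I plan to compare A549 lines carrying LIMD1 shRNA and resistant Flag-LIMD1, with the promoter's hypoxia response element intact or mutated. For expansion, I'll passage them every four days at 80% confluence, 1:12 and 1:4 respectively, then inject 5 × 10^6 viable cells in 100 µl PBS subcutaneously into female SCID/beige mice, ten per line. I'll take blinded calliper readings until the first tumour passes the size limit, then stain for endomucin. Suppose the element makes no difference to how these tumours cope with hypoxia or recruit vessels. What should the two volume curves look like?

My first thought is that an irrelevant element should give overlapping curves, but that requires the lines to be otherwise alike. Separately transduced lines can proliferate differently, and the split ratios let me check. To regain 80% confluence every four days, the intact line must expand twelvefold and the mutant fourfold. That means effective doubling times of about 27 and 48 hours, in ordinary culture without hypoxia or vessels.

Would injecting equal viable numbers cancel this? It only matches the starting point, after which the difference compounds. Poorer reattachment could explain some of the gap, and nutrient limits in a tumour will probably compress it. Still, a threefold difference per passage is large, and even a fifth of that growth-rate gap would give roughly a threefold volume difference over three weeks.

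I therefore expect the curves to diverge, with the intact-element tumours growing faster and reaching the limit first, even though the element does nothing for hypoxic adaptation. Endomucin staining could also differ simply because the tumours differ in size. Before injecting, I would measure normoxic growth and Flag-LIMD1 levels, derive independent pools with matched growth, and plan to compare vessels in size-matched tumours.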